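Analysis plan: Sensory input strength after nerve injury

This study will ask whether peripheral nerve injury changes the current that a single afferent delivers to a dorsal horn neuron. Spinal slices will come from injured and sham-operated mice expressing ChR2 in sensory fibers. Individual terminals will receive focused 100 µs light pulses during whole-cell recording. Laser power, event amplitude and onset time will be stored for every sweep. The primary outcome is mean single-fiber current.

Amplitudes will come from each terminal's recruitment plateau, because threshold illumination can produce late, jittery, miniature-sized successes under half the unitary size. We will record 80–100 trials per ascending energy level, searching at least 10 ms after each pulse. Successes will be averaged at the lowest energy where amplitude and failure rate have stabilized and timing is tight. Isolation will rest on a 10 µm spot, with responses required to disappear within about one diameter of displacement. Since evidence from other synapses is mixed, we will check whether threshold successes are actually smaller here.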